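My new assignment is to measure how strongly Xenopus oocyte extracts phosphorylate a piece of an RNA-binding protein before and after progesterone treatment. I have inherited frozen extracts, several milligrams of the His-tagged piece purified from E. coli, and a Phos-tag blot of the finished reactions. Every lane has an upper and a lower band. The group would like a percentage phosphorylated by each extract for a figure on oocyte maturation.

The substrate came from bacteria, and no lane shows it before it met extract. E. coli can phosphorylate a foreign protein even if it lacks a kinase domain. Simply measuring the upper bands would credit any such phosphate to the oocytes and flatten the fold difference. Evidence on how common or large this effect is remains thin, so I need to examine this preparation.

First, I will run stock with and without phosphatase on both Phos-tag and ordinary gels. A slow band that appears only with Phos-tag and fades with phosphatase means existing phosphorylation. If there is none, I can go straight to the assay.

Otherwise, provided the kinase does not need a priming phosphate, I will treat the batch with untagged alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. I will pilot doses and times around six hours at 37 °C, stopping once the band no longer declines. I will include a mock incubation and watch for precipitation or degradation.

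Next, I will recover the substrate on Ni-NTA, because carried-over phosphatase would undo the reaction. After dialysis into kinase-compatible buffer free of phosphate and EDTA, I will check for residual shift and make aliquots.

All reactions will use this batch, starting with 2 µg substrate, 30 µg extract protein and 50 µM ATP for three hours at room temperature. I need a no-extract control and, above all, a complete reaction stopped at time zero.

For each lane, f = slow/(slow + fast). The figure gets 100 × [f(end) − f(zero)], in percentage points, with progesterone-treated and untreated samples compared on one gel.

Finally, I will check loading on an ordinary gel and confirm that phosphatase reverses the new shift. The legend will say net phosphorylation, since every kinase and phosphatase in the extract may contribute.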